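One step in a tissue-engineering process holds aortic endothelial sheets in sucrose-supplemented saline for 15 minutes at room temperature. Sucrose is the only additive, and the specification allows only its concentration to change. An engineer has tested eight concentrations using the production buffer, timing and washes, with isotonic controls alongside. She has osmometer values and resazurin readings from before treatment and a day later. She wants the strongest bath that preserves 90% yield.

The existing series is sufficient. A matched NaCl series is needed when injury in sucrose is to be interpreted as a general shrinkage limit and carried over to other solutions. Sucrose can be harsher than salt on attached endothelium, although reports conflict and anyone transferring a limit should check both in their own cells. Here, however, the test bath is the production bath. Any harm peculiar to sucrose belongs in the answer and has already been measured.

Proceed with an ordinary dose-response analysis. Divide each well's later reading by its earlier one, and normalize to the same ratio in the controls. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM the measured osmolality above isotonic and A, B and C estimated from the data. Find where the curve crosses 0.90, and select a somewhat weaker bath to allow for uncertainty in the fit.

Confirm that concentration on a fresh batch of sheets, and record it as the sucrose limit for this holding time, temperature and wash procedure.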